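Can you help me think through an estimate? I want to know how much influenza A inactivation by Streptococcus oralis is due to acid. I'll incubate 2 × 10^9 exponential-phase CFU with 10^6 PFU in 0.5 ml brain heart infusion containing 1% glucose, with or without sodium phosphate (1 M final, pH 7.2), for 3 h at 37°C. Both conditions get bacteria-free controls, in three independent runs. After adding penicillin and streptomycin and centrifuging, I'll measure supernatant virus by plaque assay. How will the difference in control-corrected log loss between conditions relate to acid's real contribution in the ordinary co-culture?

Let's write down what the subtraction assumes: phosphate removes the pH drop and leaves everything else the bacteria do unchanged. In the ordinary tube, we have 4 × 10^9 CFU/ml fermenting about 55 mM glucose, which can plausibly bring the pH to around 5, where influenza loses infectivity. S. oralis also makes hydrogen peroxide, giving us a second route to inactivation.

Now we add 1 M sodium phosphate. It will hold the pH, but it also brings roughly 1.7 to 1.8 M sodium and an osmolality several times that of the broth. That is severe stress for an oral streptococcus, and we should expect growth to stop and metabolism to fall sharply, including peroxide production. Our buffered tube therefore loses both the acid and much of the other bacterial activity. This would matter little only if those other routes were negligible, which we cannot assume for such a dense peroxide producer.

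What else does the salt touch? It may alter virion stability or disturb the plaque monolayer at low dilutions. Our bacteria-free controls and serial dilution largely handle those effects. They cannot correct for suppressed bacterial metabolism, because they contain no bacteria to suppress.

So we should expect the difference to overestimate acid's contribution, possibly making nearly all the loss look acid-driven. As an illustration, if acid causes two logs of loss and peroxide one, and phosphate suppresses both, we credit acid with all three. We would do better with roughly 0.1 M phosphate or HEPES, checking that the pH actually holds against this much glucose, and that viable counts, lactate and peroxide remain comparable to the ordinary co-culture. Catalase arms with and without buffer, plus bacteria-free broth adjusted with lactic acid to follow the culture's pH, would then help separate the two routes and show whether their effects add.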